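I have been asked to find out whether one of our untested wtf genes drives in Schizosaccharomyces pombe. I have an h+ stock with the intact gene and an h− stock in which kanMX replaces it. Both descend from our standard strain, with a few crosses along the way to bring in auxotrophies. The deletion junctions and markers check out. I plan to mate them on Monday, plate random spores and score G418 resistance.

A hasty count near 50% could make me call a real driver inactive. During any of those earlier crosses, gene conversion could have copied part of my gene into a paralog, making an antidote that rescues deletion spores. Junction PCR would never show it.

So Monday must wait. I will rank the other wtf proteins by similarity to my gene's poison, putting close antidote-only paralogs first and keeping imperfect matches. From both stocks I will actually mate, I will amplify the target locus and each candidate with unique flanking primers and Sanger-sequence them completely. Aligning each allele to its reference, the other parent and the driver should expose copied tracts, especially in the last exon, and changed repeat counts or C-terminal residues.

If anything looks suspect, I will switch to a verified stock or delete that locus in both parents, then compare crosses with and without it. Nobody knows how often this happens, and sequence alone proves nothing. If I still see no drive, I will test one integrated copy in a divergent isolate against an empty vector.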